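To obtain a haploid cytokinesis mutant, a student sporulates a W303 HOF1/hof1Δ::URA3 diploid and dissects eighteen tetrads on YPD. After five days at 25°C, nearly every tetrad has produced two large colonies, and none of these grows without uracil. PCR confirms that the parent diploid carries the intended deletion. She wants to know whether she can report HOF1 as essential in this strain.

**Does the pattern establish that the gene is essential?**

No. It shows only that the mutant dies under these conditions. Whether a temperature is permissive depends on the medium. At 25°C, YPD is lethal to W303 hof1Δ spores, yet most grow on synthetic glucose medium. Richer food is not necessarily gentler on a sick cell.

**What should she do with the remaining asci?**

She should dissect them straight onto nonselective synthetic complete glucose agar, including adenine, histidine, leucine, tryptophan and uracil. After about four to seven days at 25°C, she should replicate onto synthetic plates lacking uracil and divide the Ura+ count by the Ura− count. A value near one means good recovery. If it stays low, she should compare both media at 25°C and somewhere cooler, using one sporulation.

**Can recovered mutants go back onto YPD?**

No, because it harms growing mutants too. Patches, crosses and cultures for freezing all belong on synthetic medium at 25°C. She should freeze several independent small isolates promptly, since exceptionally healthy ones may carry suppressors.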